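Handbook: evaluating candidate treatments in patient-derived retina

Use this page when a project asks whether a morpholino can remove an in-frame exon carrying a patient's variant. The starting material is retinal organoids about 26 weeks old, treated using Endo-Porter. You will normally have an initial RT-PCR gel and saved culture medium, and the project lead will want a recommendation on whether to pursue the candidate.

1. Retain candidates with faint early bands, because skipping in mature organoids can grow over weeks.
2. Work near 10 µM and check lactate dehydrogenase release, because toxicity becomes likely around 25 µM.
3. Dose parallel groups once or weekly for four weeks. Repetition may lift final skipping from roughly a third to over half.
4. Measure 100 × skipped / (skipped + full-length) every week alongside matched controls, since these expectations are thinly supported and your exon may differ.
5. When skipping is inadequate, prolong treatment or add doses first. Raising the concentration risks the cells you hope to rescue.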